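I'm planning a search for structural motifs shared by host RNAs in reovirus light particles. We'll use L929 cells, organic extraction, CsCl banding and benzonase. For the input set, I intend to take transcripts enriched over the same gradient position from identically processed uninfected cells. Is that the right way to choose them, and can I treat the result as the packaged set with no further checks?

Yes, that is the right way to choose candidates. In your system the capsid-free fraction does contain host RNA, so a search based on abundance could return motifs from background. Calling the result the packaged set goes too far, though. Enrichment can admit background that appears only with infection, and can miss RNA that shells take up regardless of identity.

Put your greatest care into matching the preparations. For every replicate, use 2 × 10^8 cells on each side and remove 250 µL from the mock gradient level with the band. Give edgeR the genes with counts per million (CPM) over 1 in a minimum of two samples. Your shortlist is whatever reaches eightfold enrichment with adjusted p < 0.01 and averages above 0.5 log2 CPM across the light-particle libraries.

Before folding anything, validate the enrichment by RT-qPCR, loading band and mock volume for volume. Then sequence total RNA saved at harvest from infected and uninfected cells. Flag candidates that infection induces, since their common features might reflect regulation and have no bearing on packaging.

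Missing nonselective cargo costs little in a search for selective signals. If your model does come to depend on rRNA, take equal volumes of dialysed band and mock from equal numbers of cells and give them 1 h at 37 °C with 1 U/µL benzonase. Add EDTA, extract with a recovery spike, and quantify 18S by RT-qPCR beside an extraction blank and no-RT reactions. Background can account for much of it when the mock has far more than the blank and falls within two cycles of the band. Failing that, the mock is not a sufficient explanation, and only a direct test can show whether the rRNA is enclosed.

Run the motif search on the validated candidates, once with and once without the induced ones, and leave unenriched rRNA out of the input.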